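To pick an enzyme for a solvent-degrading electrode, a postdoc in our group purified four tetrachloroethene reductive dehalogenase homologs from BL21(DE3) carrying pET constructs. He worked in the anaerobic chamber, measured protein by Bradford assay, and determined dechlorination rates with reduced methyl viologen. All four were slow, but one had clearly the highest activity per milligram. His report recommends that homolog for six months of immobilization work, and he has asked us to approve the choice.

Remake the four enzymes from a trc promoter in DH5α before choosing one. BL21(DE3) with T7 expression can give weakly active preparations, and Bradford counts protein whether or not it holds its cofactors. His winner may merely have picked up the most cobalamin.

DH5α can improve activity considerably on its own, but he should also supply btuCEDFB on high-copy pRSFDuet. That plasmid can approximately double cobalt incorporation and activity without any T7 polymerase. Leaky transcription is a plausible but unproven explanation.

The host advantage may not extend to every homolog. He can check it by giving both strains the same plasmids, including an empty-helper control, and comparing lysate product from equal cell quantities. An iron-sulfur assembly strain deserves first trial if he can obtain one.

For each new anoxic preparation, he should calculate occupancy as moles of cobalt divided by moles of enzyme, then divide specific activity by occupancy. If the corrected values converge, loading probably explains the ranking. If one stays ahead, he has much firmer grounds for putting it on the electrode.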